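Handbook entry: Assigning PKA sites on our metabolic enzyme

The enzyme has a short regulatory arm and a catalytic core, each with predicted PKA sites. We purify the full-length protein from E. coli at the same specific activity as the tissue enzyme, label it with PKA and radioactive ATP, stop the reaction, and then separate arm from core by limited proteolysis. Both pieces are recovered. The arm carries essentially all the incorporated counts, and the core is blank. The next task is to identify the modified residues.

1. Check what the kinase was given. Domains expressed separately in bacteria can misfold and hide sites, so their negatives call for shorter, nested pieces. Here PKA met the whole, fully active enzyme, and the core was cut out afterward. Its blank can be read at face value for these conditions.
2. Proceed with the arm, because it accounts for the label. Do not subclone the core, since small pieces could display residues that the folded enzyme keeps buried.
3. Change each candidate in the arm to alanine, singly and together, in the full-length construct. This keeps each site in its natural surroundings.
4. Measure each mutant's enzyme activity, so that gross structural damage is not mistaken for loss of a site.
5. Repeat the labeling with kinase-dead and no-substrate controls. Compare net counts per mole to allow for differences in loading. The combined mutant should approach background if all the sites have been found.
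6. Look for the assigned phosphates in tissue enzyme by mass spectrometry, because labeling in a tube does not establish use in cells.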